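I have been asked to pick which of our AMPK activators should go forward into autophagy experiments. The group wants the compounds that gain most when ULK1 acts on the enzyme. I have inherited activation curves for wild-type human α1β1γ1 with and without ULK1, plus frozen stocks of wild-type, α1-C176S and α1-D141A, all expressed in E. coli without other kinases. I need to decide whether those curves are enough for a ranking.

Bacterial wild-type arrives with roughly half or more of its β1-Ser108 autophosphorylated, which stabilises the drug pocket, so these curves probably understate ULK1's effect. C176S should lack that phosphate yet remain activatable, sparing me a phosphatase step. D141A cannot report activation.

Evidence for this is limited, so I will blot my stock first. Then I will try C176S with ULK1 and MgATP for 30 minutes, confirm pSer108 without pThr172, and rank compounds by their gain over a no-ULK1 control. Adding S108A will test whether that site is responsible.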